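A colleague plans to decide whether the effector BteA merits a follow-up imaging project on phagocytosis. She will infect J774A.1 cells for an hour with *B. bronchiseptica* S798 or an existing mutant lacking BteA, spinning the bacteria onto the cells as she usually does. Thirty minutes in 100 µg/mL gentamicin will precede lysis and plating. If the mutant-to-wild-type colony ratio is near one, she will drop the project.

This plan could discard a real effect. Without the spin, wild-type recovery is roughly 0.01% and the mutant gives about double. Extracellular survivors added to both small counts would pull the ratio toward one. Her dose may well leave some, since the working figure for total killing in 30 minutes, admittedly anecdotal, is about 1 mg/mL.

She should first hold each strain's full inoculum in assay medium, without cells, at 0, 0.1, 0.3 and 1 mg/mL for 30 minutes, then wash and plate the entire samples. A passing dose gives empty plates while untreated bacteria grow.

She should also abandon the spin and limit the multiplicity to about 100, because cytotoxic damage lets gentamicin reach internalized bacteria. Lactate dehydrogenase in the medium before lysis will show whether that was enough.

Can she then be certain of the ratio? Not entirely. Cell-bound survivors escape this test, and the highest dose might affect bacteria inside. She should judge the project only on counts obtained at the lowest dose clearing both strains, with enzyme release near uninfected levels.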